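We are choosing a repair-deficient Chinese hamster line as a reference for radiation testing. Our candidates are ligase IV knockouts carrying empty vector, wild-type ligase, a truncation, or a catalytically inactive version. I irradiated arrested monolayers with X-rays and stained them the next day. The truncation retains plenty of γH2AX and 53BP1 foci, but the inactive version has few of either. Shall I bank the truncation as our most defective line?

An enzyme that cannot ligate is giving you cells that look repaired, and that needs explaining before you bank anything. Your two stains report one signaling pathway. If that genotype marks its breaks poorly, both can fade over DNA that is still broken.

Measure breakage in all four lines with neutral comets. Pilot an X-ray dose that produces clear tails without saturation, then collect cells before exposure, immediately afterward on ice, and at 24 hours, with sham controls. Stain for foci at that same dose. Score apoptotic-looking comets separately, because dying cells fragment their DNA too.

For each of three or more independent experiments, take the irradiated minus sham mean tail moment. Choose your reference by the largest excess at 24 hours, and also report that excess as a fraction of the initial one. Compare the inactive ligase with empty vector, since a dead enzyme may obstruct backup repair.

Evidence for reversed rankings is narrow and may not extend to your system. Running both assays together will show whether it does.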